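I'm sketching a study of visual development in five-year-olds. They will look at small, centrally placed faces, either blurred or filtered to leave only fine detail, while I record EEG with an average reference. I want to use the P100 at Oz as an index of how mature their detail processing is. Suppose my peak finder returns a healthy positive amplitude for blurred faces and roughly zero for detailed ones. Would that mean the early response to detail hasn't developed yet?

I should plot each condition on its own at Oz, O1, O2, PO7 and PO8, through the N170, before reading anything into that zero. In average-referenced adults, small central high-pass faces can produce an occipital negative peak during the P100 period. The highest point in a window containing a trough could be near zero even with a substantial response. I can't assume that children show this reversal, but it is a risk to check, and merging conditions could hide it.

Even the adult findings differ from lab to lab, including which condition is faster or larger, so my own waveforms have to set the timing. I'll try 60 to 140 ms and lengthen it for both conditions until their peaks fit inside. A clear positive peak ahead of the N170 counts even if it is late.

If both conditions are clearly positive occipitally, I can stay there. If detailed faces have no positive peak even laterally, I'll report no measurable P100, without equating that with immaturity. If they are negative occipitally and positive laterally, I'll score both conditions at PO7 and PO8 only.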